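Nanopore recording requires an electrically tight membrane across a tiny hole, and oiling the hole helps it seal. Pure lipid accepts hexadecane with or without silicone oil. A lipid-polymer blend can leak when the silicone is included, possibly because the residue disturbs the seal, although it works with hexadecane alone.

The general point is that success with one material does not certify a condition for its substitute. Tested outside its own range, the substitute will be underrated.

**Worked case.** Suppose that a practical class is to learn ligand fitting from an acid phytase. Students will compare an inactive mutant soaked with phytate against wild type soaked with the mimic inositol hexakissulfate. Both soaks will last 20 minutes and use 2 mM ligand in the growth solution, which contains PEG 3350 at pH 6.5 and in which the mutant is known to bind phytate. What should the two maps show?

Phytate, like the pure lipid, is at home in the shared condition. The mimic resembles the blend, with pH in place of the oil, though the chemistry is unrelated. Its sulfates remain ionized where phosphates can take up protons, so it may need acid to protonate nearby carboxylates. Its potency can drop roughly a hundredfold between pH 3.0 and 5.5. Expect density for phytate and probably none for the mimic, which students could misread as a failure to fit the pocket.

To obtain the second complex, measure inhibition across pH and soak where it is strongest, provided that diffraction survives. Begin with 10–25 minutes at 16 °C in fresh 0.6 M glycine pH 3.0, 20% PEG 3350 and 20% glycerol, with 9 mM inhibitor, near its solubility limit. The concentrated buffer limits pH shifts from carryover and ligand. Carry the same pH, buffer and inhibitor into a cryoprotectant containing 22% PEG and 30% glycerol.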